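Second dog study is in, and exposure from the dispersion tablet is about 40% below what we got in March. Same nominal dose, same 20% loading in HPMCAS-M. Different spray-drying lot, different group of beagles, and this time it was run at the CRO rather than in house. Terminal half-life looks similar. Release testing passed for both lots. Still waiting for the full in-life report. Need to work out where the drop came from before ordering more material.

My best bet is a difference in the dogs or how they were dosed, since 40% is plausible between small beagle groups at different sites. The similar half-life points toward absorption or dose delivered, though an assay bias would look the same. I can't blame the lot yet, so I'll hold the order.

I can ask the CRO now for feeding times, diet, water flush, any pentagastrin or famotidine pretreatment, body weights, tablets given and vomiting records. Feeding is the first thing to compare with March. I'll also plot individual AUCs normalized to mg/kg, because one or two low dogs suggest lost doses or ordinary variability.

The lot comes next, as release tests can miss weaker supersaturation. I'll run both lots and any returned CRO tablets side by side in a non-sink acid-to-FaSSIF transfer test, with powder diffraction, DSC, water content, particle size and disintegration. A weak new lot means revisiting spray drying or compression, while weak returns alone implicate shipping or storage.

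If the bioanalytical lab also changed, exchanging QCs and a few plasma samples will reveal any calibration bias.

If the lots match and the records explain the drop, I can order and tighten the protocol. Otherwise, I'll cross both lots over in four to six dogs at one site, with controlled feeding and a week's washout.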